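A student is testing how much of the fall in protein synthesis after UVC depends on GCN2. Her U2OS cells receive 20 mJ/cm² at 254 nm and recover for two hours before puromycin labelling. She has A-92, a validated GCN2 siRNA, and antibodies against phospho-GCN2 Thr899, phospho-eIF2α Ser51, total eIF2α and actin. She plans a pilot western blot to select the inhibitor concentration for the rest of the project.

**Question 1. Which signal should determine her dose, and why?**

She should rely on phospho-eIF2α relative to total eIF2α. Thr899 shows that irradiation activated GCN2, but this autophosphorylation can remain strong at A-92 concentrations that already prevent substrate phosphorylation. Using it as the endpoint could make successful inhibition look like failure. It could also lead her to overdose, and at only severalfold above an effective concentration, A-92 may itself increase phospho-eIF2α.

**Question 2. How should she set up and analyse the pilot?**

She should treat irradiated and mock-irradiated cells with vehicle or 1.25, 2.5, 5, 10 or 20 µM A-92, keeping her usual exposure and leaving the drug on during the two-hour recovery. The mock series is essential because other kinases also act on Ser51, so drug-induced stress could otherwise pass for incomplete inhibition.

After checking loading with actin, she calculates R, phospho-eIF2α divided by total eIF2α, for each lane. She then applies this formula:

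Fraction remaining = [R(UV, drug) − R(mock, vehicle)] / [R(UV, vehicle) − R(mock, vehicle)]

She selects the lowest concentration giving a value near zero, provided R(mock, drug) does not exceed R(mock, vehicle). Persistent Thr899 signal does not disqualify it. A rebound in phospho-eIF2α at higher concentrations probably means those are beyond the useful range.

**Question 3. How can she tell whether to trust that concentration?**

Support for this approach is narrow, and laboratories disagree, so she needs her own comparison with the siRNA. Knockdown should also suppress the Ser51 increase and affect puromycin incorporation much as the drug does. If her exposure activates PERK, PKR or HRI too, the phospho-eIF2α level in irradiated knockdown cells replaces baseline as her goal. Some translation arrest after UV survives GCN2 depletion, so she should not increase the dose in pursuit of fully restored labelling.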